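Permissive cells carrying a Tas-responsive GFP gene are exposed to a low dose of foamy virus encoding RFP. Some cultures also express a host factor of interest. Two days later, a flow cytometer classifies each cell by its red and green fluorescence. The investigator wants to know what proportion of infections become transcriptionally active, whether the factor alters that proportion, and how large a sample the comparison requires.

Let i be the fraction of cells infected and a the probability that an infection produces Tas. Assuming efficient detection, double positives make up i × a of the culture.

A constitutive marker reports genomes whether or not they make Tas. The red fraction is then f ≈ i, and the green share of red cells is p ≈ a. Permissiveness might suggest that a is a half or more, but the internal promoter is weak and some genomes are defective. Start from a = 0.1. That value is thinly established, so check it with a low-multiplicity pilot.

A Tas-linked marker instead gives f ≈ i × a and p near one. It misses roughly nine infections in ten and cannot estimate a by itself.

Lowering a therefore chiefly reduces the share with the first marker and the titer with the second. Use the constitutive marker here, and report both quantities, since its titer can also fall somewhat.

Among N cells, expect k = N × f × p double positives. Binomial sampling gives p a relative standard error of sqrt((1 − p)/k). Collect N = k/(f × p) for each condition. For k = 400 and f = 0.01, that means 400,000 cells at p = 0.1 and four million at p = 0.01.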